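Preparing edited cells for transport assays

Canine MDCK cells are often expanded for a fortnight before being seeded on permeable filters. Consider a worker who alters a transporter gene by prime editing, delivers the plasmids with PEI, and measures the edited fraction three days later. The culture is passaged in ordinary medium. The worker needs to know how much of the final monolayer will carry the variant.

Most people would carry the early percentage forward. It may overestimate the yield, because heavily transfected cells probably die or lag. This explanation is unproven and comes from HEK293 cells, so remeasure every three days and use the value at which the culture stabilizes. Before blaming the variant for any loss, follow a 1:1 mixture of isolated, recovered edited and unedited cells for twelve days. A constant ratio implicates delivery. Gentler reagents or a selectable integrated editor can improve yield. Drive an integrated editor with CAG rather than CMV, and verify its expression before faulting the guide.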